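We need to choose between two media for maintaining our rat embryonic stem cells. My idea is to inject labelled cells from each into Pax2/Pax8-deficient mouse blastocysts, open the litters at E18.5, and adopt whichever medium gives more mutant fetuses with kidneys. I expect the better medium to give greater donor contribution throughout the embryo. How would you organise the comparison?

First check that rescued mutants survive to your endpoint. In Osr1-null hosts, rat kidneys require over roughly 30–40% tail chimerism, and strong chimeras never pass E14.5. Should your host behave similarly, the better medium could score worse. For each medium, open a few litters at E13.5 and one or two around E15.5. Record viability and genotype, measure tail chimerism by flow cytometry, and plot kidney number against it. Missing kidneys in weak chimeras alone cannot rule out rescue. Compare the media at E13.5 unless rescued mutants prove to live longer.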